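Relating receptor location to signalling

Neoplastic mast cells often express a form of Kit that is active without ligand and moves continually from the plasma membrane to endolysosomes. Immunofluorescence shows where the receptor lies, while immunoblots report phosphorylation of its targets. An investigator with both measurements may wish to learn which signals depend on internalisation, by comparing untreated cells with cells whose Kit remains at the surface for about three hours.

Such a comparison is valid only if receptor abundance stays constant while location changes. Clathrin inhibition alone fails this requirement. Mutant Kit is apparently rerouted through a filipin-sensitive pathway and degraded during the incubation, so diminished signalling becomes ambiguous.

Both pathways must therefore be inhibited from the outset. Cells receive 50 µM Pitstop 2 and 1 µg/mL freshly prepared, light-protected filipin for three hours at 37 °C. Parallel cultures receive vehicle or either compound singly.

Two observations establish success. Microscopy must place Kit at the plasma membrane, and immunoblotting must show that the mature form, at about 160 kDa, remains near its vehicle level after division by a loading control. The immature 145 kDa form is excluded from this measurement. Inhibition of transferrin uptake substitutes for neither observation. Only then should phosphoproteins be compared, each relative to its total, with filipin alone controlling for cholesterol disruption.

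The evidence for rescue is limited, and laboratories do not all agree. Investigators should run all four conditions in their own line before relying on it.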